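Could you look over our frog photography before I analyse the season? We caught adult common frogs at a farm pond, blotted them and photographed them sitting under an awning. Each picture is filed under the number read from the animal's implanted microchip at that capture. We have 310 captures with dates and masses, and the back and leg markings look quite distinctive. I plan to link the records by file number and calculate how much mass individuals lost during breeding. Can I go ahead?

A hasty review would wrongly declare your recaptures unreliable because the frogs were photographed dry and sitting. That concern applies when software establishes identity from markings. Skin relief then casts misleading shadows and folded legs conceal pattern, which is why one would have an assistant hold each frog briefly underwater with its legs eased back by the ankles.

Your identities come from microchips read at every capture. Nothing in a photograph can change which records belong together, so go ahead as planned.

Check the chip numbers for transcription errors, group the records by number and sort them by date. For each frog caught at least twice, subtract its last mass from its first and record the days between them. Summarise males and females separately, since egg laying causes a large drop in female mass. State that these losses cover the intervals between captures, which may be shorter than the whole breeding period.

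Keep the pictures as ordinary records of appearance. There is no reason to retake them or add handling time.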